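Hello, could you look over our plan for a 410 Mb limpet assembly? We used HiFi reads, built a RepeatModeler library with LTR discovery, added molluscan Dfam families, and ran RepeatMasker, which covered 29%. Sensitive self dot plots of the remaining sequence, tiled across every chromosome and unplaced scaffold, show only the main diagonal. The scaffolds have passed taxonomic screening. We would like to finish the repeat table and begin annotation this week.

A tandem array matches shifted copies of itself, so it appears in a self dot plot as parallel lines or a dense square. Long arrays can slip past both RepeatModeler and RepeatMasker. When they do, you need to hardmask interspersed elements, run Tandem Repeats Finder, and add its hits to the total and the mask. Your plots cover all the remaining sequence and show only the diagonal, so there is no substantial body of arrays left to recover. Go ahead with what you have.

1. Report 29% as the repeat content of the assembly, counting overlapping hits once.
2. Export the RepeatMasker coordinates as zero-based BED and apply them to the original FASTA with `bedtools maskfasta -soft`.
3. Start gene prediction on that file.
4. For the class table, compare against an independent pipeline such as HiTE and give ranges. Two pipelines may agree on how much is interspersed yet divide it differently among classes.

Mention the dot plots in your methods, because they support the completeness of the tandem masking.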